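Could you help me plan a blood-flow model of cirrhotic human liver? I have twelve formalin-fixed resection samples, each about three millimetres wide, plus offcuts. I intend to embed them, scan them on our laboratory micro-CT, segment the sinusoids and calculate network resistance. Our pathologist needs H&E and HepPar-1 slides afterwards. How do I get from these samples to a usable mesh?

Micro-CT images arise from density differences, and wax-filled sinusoids differ only slightly from their walls. Segmenting a routine scan could therefore turn noise into vessels.

Embed only an offcut initially. Scan a narrow, unstained core for many hours with drift correction and phase retrieval. This can resolve cells, but laboratories report mixed success and liver is awkward, so verify the channels on sections of that core.

If they are untraceable, freeze-dry unstained tissue to fill them with air, testing spares first. Use acetic acid, phosphate-buffered saline, ultrapure water and ethanol in that order, then snap-freeze and lyophilise in ethanol-rated equipment. Scan dry in a closed, rigid mount, with several voxels per sinusoid width, and mesh the air spaces. Rehydration and paraffin embedding still allow both your stains.

Shrinkage then dominates your calculation. Architecture is largely kept, but volume may drop to 30% and length to two-thirds. Since resistance scales as length/radius⁴, uniform shrinkage would inflate it roughly threefold. Measure each piece before and after, compare with conventionally processed neighbours, and treat absolute resistances as provisional, because validation is scant.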